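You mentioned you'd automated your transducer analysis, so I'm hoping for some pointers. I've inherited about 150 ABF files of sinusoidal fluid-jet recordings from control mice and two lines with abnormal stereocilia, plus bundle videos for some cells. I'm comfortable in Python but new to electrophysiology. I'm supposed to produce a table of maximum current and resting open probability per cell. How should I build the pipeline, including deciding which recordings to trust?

I'd write one per-file function using pyabf, tune it on ten recordings with an electrophysiologist, then run everything blind to genotype.

- Build a manifest linking files to cell, mouse, age, cochlear position, holding potential and solutions. Calcium and voltage both affect open probability.
- Check channels and units, low-pass at about 2 kHz, and average cycles of equal stimulus amplitude within each burst, skipping the first.
- Average short windows on the closed and fully open plateaus, allowing for stimulus lag. Take resting current from before the stimulus.
- Calculate maximum current as abs(I_open - I_closed) and resting open probability as (I_rest - I_closed) / (I_open - I_closed).

Trust depends mostly on saturation, so both halves of the response should flatten, with little growth at stronger drive. Otherwise, the current is a lower bound and open probability is unreliable. As starting criteria, flag residual series resistance errors above 5 mV, rundown above 20%, drifting baselines and unusually large leak. Judge leak with the channels closed, since a large resting current can be real.

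Bundles with extra or thickened rows may plateau with some rows understimulated. If any files have identical bursts before and after an excitatory step, report both currents and the second-to-first ratio. A ratio above one suggests the sinusoid alone missed current. Without that check, flag those bundles' maxima as possible underestimates.

Use the videos to check for bundle damage and steady jet pressure, which shifts resting open probability. Strong jets can split rows, so discard sweeps after that happens. Neither measurement needs displacement calibration.

Save an annotated trace for every cell, and report exclusions by genotype. Don't reject currents just for being small, as that may be the phenotype. Keep mouse ID in the table, because cells from one animal aren't independent.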